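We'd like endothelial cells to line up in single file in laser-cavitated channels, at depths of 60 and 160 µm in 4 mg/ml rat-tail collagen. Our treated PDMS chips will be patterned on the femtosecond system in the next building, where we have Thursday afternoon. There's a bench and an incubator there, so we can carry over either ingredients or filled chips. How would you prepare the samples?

Where you cast will also decide how long the material has been solid when you force a hole through it. A bubble props that hole open only briefly. If the network around it has only just formed, the hole can go when the prop does, probably because the network hasn't finished strengthening.

Casting beside the laser on Thursday would put you in that position. Channels in just-set collagen close on bubble collapse, and as gas can linger for two hours, you could finish your booking with good pictures and carry back chips that cells can't enter.

Fill the chips on Wednesday around midday, set them, and keep them hydrated for about 24 hours. Gelation alone isn't enough preparation for cavitation, but this collagen holds perfusable channels when it is a day old. Take a spare of the same age and calibrate at both depths, since deeper channels come out narrower. Aim for about 8 µm for single file. When the bubbles have gone, measure the lumens by confocal reflectance and flow 0.5 µm fluorescent beads through both layers. Do that before seeding, because cells will block the beads.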